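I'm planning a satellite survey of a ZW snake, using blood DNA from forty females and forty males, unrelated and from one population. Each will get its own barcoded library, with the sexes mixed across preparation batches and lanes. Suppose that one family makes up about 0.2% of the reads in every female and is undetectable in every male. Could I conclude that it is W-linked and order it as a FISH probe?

A batch effect would be most readers' first thought, but mixing the sexes across batches and lanes removes it.

You are inferring location from a genome-wide quantity, which can mislead when variation in the rest of the genome happens to line up with the groups compared. With one or two animals per sex, a polymorphic autosomal cluster can give the highest female/male ratio in the catalogue. Autosomal copies can also hide a W block, which is why small screens reserve probes for unbiased families.

The false lead, however, depends on a coincidence among a few individuals, and you will have eighty, measured separately. An autosomal variant would not plausibly fall into all forty females and none of the males. Nor is anything masking this family, since the males show no background of it.

Yes, that result would establish W linkage. Design the probe from the family's consensus and hybridize as usual.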